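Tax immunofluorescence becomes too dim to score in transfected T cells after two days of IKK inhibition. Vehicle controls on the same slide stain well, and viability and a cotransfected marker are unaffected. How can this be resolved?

My best bet is that the inhibitor is depleting Tax protein. NF-κB activity can stabilize Tax in T cells, so two days of inhibition may remove much of it, whatever the promoter. This doesn't hold in every system, so check it in yours.

Compare treated and vehicle cells by whole-cell western blot and RT-qPCR, with DNase treatment and a no-RT control. Protein falling more than mRNA suggests faster turnover, which a cycloheximide chase can test. Lower Tax mRNA suggests reduced transcription, especially from the NF-κB-responsive CMV promoter. An EF-1α or PGK promoter may help with that, but won't prevent degradation. Unchanged protein points to dispersal of Tax foci or epitope masking, so try methanol fixation or another antibody.

For your next slides, allow 24 hours of expression, then inhibit for 2, 6 or 16 hours, choosing a time when NF-κB is blocked but Tax hasn't yet fallen. Select cells by the cotransfected marker so that dim cells still get scored.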